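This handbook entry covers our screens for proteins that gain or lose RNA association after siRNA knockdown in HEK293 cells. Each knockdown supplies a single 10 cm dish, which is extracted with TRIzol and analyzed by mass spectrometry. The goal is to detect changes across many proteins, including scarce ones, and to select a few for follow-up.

1. Crosslink with 0.1% formaldehyde in PBS for 10 minutes at room temperature, because conventional UV captures far less protein per dish.
2. Add glycine to 125 mM for 5 minutes to stop fixation.
3. Keep the interphase through three extractions to remove free protein.
4. Treat with RNase and re-extract, which releases binders into the organic phase.
5. Verify RNase-dependent SRSF1 recovery and exclusion of actin and histone H3, since selectivity is established only for a few markers.
6. Retest key hits with UV, because formaldehyde also traps indirect partners.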